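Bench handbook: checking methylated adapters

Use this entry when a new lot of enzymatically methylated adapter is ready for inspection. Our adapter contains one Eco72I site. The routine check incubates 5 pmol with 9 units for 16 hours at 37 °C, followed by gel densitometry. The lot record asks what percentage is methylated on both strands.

Recording the intact percentage can overstate full methylation, because very roughly half of hemimethylated adapter also survives.

1. Digest unmethylated and fully methylated standards to confirm complete cutting and near-complete protection, respectively.
2. Digest both hemimethylated versions and measure their cut fraction, h. Either strand protects only partly, and one half is too uncertain to assume.
3. Measure the lot's cut fraction, C, in parallel, because h depends on dose and time.
4. Record full methylation as between 1 − C/h (at least zero) and 1 − C, expressed as percentages, since cleavage cannot distinguish the underlying mixtures.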